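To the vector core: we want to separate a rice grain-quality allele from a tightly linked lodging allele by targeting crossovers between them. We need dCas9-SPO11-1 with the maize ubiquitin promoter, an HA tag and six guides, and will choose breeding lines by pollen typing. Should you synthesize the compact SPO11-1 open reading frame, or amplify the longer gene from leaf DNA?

Your two inserts look equivalent as protein sequences, but only one passes through splicing. Cells can use that process to boost expression or make several products from a gene, and a shortened copy gives up both possibilities.

Whether either explains it is unsettled, but the compact version of this fusion can fail to supply SPO11-1 function in rice. You might spend seasons screening and decide that the linkage is unbreakable.

We recommend amplifying the gene with its introns. Because other labs report mixed outcomes, we'd also supply a dCas9-only vector for a rescue test. Put each into callus from a spo11-1 heterozygote's seeds, and proceed if homozygous mutants set seed only with the fusion and carry it intact in their anthers.

When choosing lines, type a wild-type hybrid and a blend of both parents' pollen alongside them. Across so short a gap, false recombinants can equal true ones, so deduct the blend's rate before estimating how many progeny to screen.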